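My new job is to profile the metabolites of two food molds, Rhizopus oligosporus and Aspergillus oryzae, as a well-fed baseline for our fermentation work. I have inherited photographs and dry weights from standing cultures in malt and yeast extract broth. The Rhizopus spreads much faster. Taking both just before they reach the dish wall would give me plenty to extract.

I cannot call these mats well fed just because they are growing, since biomass can increase after free amino acids are exhausted. I will assay amino acids in filtered, deproteinized broth at several mat sizes and divide by the uninoculated value. Then I will harvest both molds at similar residual levels, with about half or more left, verifying every dish and pooling small mats. That could mean only a fifth of the surface is covered, but this guide comes from oomycetes, so I must calibrate each mold and check which nutrient runs out first.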